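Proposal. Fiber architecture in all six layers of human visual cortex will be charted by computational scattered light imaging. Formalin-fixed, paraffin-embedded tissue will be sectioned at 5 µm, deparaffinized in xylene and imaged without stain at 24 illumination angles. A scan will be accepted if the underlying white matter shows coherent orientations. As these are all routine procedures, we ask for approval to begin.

Review. The plan strips a substance out of the specimen and then judges quality by the easiest region. Where the signal comes from refractive index mismatch, changing what surrounds a structure can weaken it, and a robust feature may survive a change that erases a faint one.

The substance here is paraffin, and the robust feature is white matter. Dewaxed sections still give white matter orientations, so these scans would be accepted. Their gray matter orientations, however, fall into the noise, leaving the six layers looking disordered or empty. Adding a stain would be only a partial repair.

Please move the scan ahead of deparaffinization. Sections in wax scatter strongly and give orientations in both compartments, probably because the wax sharpens the optical contrast at fibers. Dry the slides without melting it, clean the exposed glass, and set one exposure on the waxed section for all 24 angles. Since the advantage has been little tested, rewrite the acceptance rule too. Require the cortex itself to show paired peaks roughly 180° apart, with locally coherent directions that recur in the next section, before any slide goes into xylene.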